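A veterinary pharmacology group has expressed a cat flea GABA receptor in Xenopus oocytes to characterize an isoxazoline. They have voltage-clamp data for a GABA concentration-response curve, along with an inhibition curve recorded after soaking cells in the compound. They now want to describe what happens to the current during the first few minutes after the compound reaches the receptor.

At fixed voltage, current is proportional to channel number, single-channel current and open probability. Suppose a fraction f of receptors carries drug, each passing on average r times its usual current. Then test/control = 1 + f(r − 1).

Slow binding limits f, but r sets the direction. Preincubation reveals only the settled effect, whereas an allosteric antagonist can initially have r above one. Lotilaner arriving with low GABA on unexposed Drosophila RDL gives a first peak around 130%, then peaks around 70%. That narrow evidence cannot settle the flea case, so derive a test.

Because open probability needs room to rise, use GABA at EC10 or below. Because first contact happens once, take an unexposed cell, give five 30-second control pulses at one-minute intervals, then deliver drug and GABA together for two to five more. Because r may change, keep pulses separate, calculating 100 × test / last control for both peak and end current.

Finally, check that fipronil inhibits immediately and that a pure inactive enantiomer stays within about 10% of control.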